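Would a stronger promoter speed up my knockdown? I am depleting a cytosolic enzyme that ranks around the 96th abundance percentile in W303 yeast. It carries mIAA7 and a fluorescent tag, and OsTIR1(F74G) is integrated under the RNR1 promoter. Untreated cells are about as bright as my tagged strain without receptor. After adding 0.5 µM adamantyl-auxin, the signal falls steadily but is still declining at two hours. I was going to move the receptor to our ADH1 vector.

Yes, go ahead. Raising receptor expression can backfire when you reach the very strong TDH3/GPD level, which may increase basal degradation and leave more target. Your receptor is under RNR1, a weak promoter, so you are nowhere near that excess. With such an abundant enzyme, receptor may well be limiting, and ADH1 is the sensible step up.

Repeat the time course with the same untagged and receptor-free controls. Expect some improvement, but remember that proteins in the top 5% can need two hours or longer even with sufficient receptor.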